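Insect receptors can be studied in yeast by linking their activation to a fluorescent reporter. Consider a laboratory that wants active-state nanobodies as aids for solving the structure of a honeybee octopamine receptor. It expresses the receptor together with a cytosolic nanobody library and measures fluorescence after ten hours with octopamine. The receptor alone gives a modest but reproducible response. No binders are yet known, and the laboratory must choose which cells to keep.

Collect both the bright and the dim tails with agonist present, and keep them separate. Without benchmark binders, the direction of a hit is unknown. Below reporter saturation, output fold change is roughly the surface receptor fold change multiplied by the fraction of signaling retained per receptor. A stabilizer can obstruct G protein yet chaperone enough poorly trafficked receptor to raise output severalfold. Keeping only dim cells would lose it, while keeping only bright cells would lose binders for which competition dominates.

Counter-sort the bright pool without octopamine, keeping cells at control baseline. Retransform clones from both pools and titrate agonist beside an irrelevant nanobody, calculating background-subtracted ratios at zero and maximal agonist. For enhancers, start by requiring doubled maximal output with unchanged basal output. Confirm specificity with an unrelated receptor and conformational preference with an agonist-affinity shift. Validated clones can then set later gates.

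Evidence for enhancement is narrow and may not extend to insect receptors. Test the chaperoning explanation by checking whether surface receptor gains track signaling gains.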